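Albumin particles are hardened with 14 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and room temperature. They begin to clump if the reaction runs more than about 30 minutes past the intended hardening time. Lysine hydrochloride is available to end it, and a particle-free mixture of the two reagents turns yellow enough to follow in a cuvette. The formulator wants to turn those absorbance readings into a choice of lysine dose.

Choose the dose with the greatest early conversion in a measured concentration series, and include a salt-matched control. The reasons follow from how the signal arises.

First, consider what is added. Lysine hydrochloride at concentration c gives [Cl⁻] = [Cl⁻]background + c. Raising c supplies more amine, which favors reaction, and more salt, which appears to hinder it. The rate can therefore peak at an intermediate dose, plausibly near 50 mM here, while 200 mM can trail even 20 mM. No simple rate law locates that peak reliably. Prepare replicates at 20, 50, 100, 150 and 200 mM under the process conditions, using pH-adjusted stock and checking for drift.

Second, amine and salt rise together in this series, so separating them takes another mixture. Combining 50 mM lysine hydrochloride with 150 mM NaCl matches the chloride of the top dose. A shift toward that dose's curve shows a salt contribution, whether from chloride itself or from ionic strength.

Third, the instrument reports colored product plus background plus scattering. Omit particles and subtract the baseline to isolate the product signal, A(t). Collect it at 437 nm every five minutes through 30 minutes, then at one and 24 hours.

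Fourth, ample lysine eventually exhausts the glutaraldehyde regardless of speed. High doses thus share a plateau, A∞, which cannot rank them but does provide a scale: X(t) = A(t)/A∞. Scaling each curve to its own endpoint would make an incomplete reaction appear complete.

Finally, maximize X within the time left after hardening, here 30 minutes. Since X will probably remain below one, wash the particles and verify that their size and shape stabilize.

This argument treats color as a stand-in for aldehyde capture, yet some adducts are colorless, and the 50 mM estimate has little evidence behind it. Where timing or toxicity matters, check with a direct aldehyde assay and give it precedence.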